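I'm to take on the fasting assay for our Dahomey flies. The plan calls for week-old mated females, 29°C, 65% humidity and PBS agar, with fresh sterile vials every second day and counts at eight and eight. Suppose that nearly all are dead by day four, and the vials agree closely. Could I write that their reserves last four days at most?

Microbial growth comes to mind first, but the frequent sterile vials leave it little opportunity. I'm less comfortable with the words "at most". Survival under one kind of deprivation shows that stores last at least that long. It can't set a ceiling, because the treatment changes other things besides energy intake, and any of them might kill sooner.

My flies would be exchanging food for phosphate-buffered saline, with a different salt load and pH and no trace metals. Which of those matters isn't known, and the evidence is modest, but females do live longer on the holidic diet's mineral base, some to about ten days at 29°C. So PBS survival could have me understating their reserves by days, with every vial wrong by a similar amount.

I'll pour 2% agar and add the holidic buffer, salts and trace metals at 60°C, leaving everything else out. Beside it I'll run PBS agar, water agar and the base without acetic acid, pH matched. If that last, calorie-free version also outlasts PBS, four days can't be the limit of the reserves. Even then, I'll measure triglyceride and glycogen in dying flies before I write "exhausted".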